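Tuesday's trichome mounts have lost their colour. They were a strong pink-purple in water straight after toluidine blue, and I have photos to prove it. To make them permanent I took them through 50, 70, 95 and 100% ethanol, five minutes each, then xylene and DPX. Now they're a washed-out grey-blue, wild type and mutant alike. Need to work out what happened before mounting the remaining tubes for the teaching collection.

The ethanol series is almost certainly responsible. The pink-purple is metachromasia, which comes from dye molecules stacking on acidic wall polymers such as pectin, and it depends on water. Dehydration shifts the colour back to blue, while ethanol, especially at 50 and 70%, also extracts the dye. That explains both the grey-blue and the fading, and the matching change in both genotypes fits a processing effect. I can confirm it by drawing 70% ethanol under the coverslip of a freshly stained wet mount and watching for a few minutes.

For permanent slides, I'll try air drying first. I'll stain in 0.05% aqueous toluidine blue for two to five minutes, rinse briefly in water and spread the trichomes on a poly-L-lysine slide. After drying overnight, or for an hour or two at about 37 °C, they can have a quick dip in xylene and go into DPX. They must be completely dry or the mount will cloud. Skipping ethanol should retain much more dye, although the shade may still turn bluer and some branches may flatten or trap air.

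If too much pink is lost, the next option is five minutes in 5% aqueous ammonium molybdate after staining, which makes the dye less soluble. I would then rinse and either air dry or give a few seconds in each of two changes of absolute ethanol before xylene. If shape matters most, glycerol jelly sealed with nail varnish avoids drying, but the dye tends to bleed, so those slides would need replacing periodically.

I'll test these on one small wild-type aliquot and compare them with Tuesday's photos after a week or two in the dark, before committing the remaining tubes. Tuesday's slides may be recoverable by soaking off the coverslips in xylene, rehydrating and restaining, though some trichomes will float away. If no mount holds the colour well enough, I'll keep unstained trichomes in 70% ethanol, then rinse and stain them fresh for each class.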